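How would you count arrivals, dear student, if arriving dimmed the counter? Cell biologists track fat droplets into lysosomes, the cell's digestive sacs, with a probe that responds to acid. Forcing droplets in can leave the sacs less acidic, so the probe probably misses most in the treated cells. Any experiment is open to such trouble when the intervention changes something that the detector relies on.

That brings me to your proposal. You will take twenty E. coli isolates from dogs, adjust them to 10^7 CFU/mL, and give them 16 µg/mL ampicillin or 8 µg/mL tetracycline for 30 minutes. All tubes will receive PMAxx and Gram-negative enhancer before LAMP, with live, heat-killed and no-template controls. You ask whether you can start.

Your detector relies on living cells shutting out a dye that blocks amplification, just as theirs relies on lysosomes staying acidic. And as their cargo can weaken the acidity, your antibiotic may weaken the barrier. They would miss delivered droplets; you would miss surviving bacteria, and recommend a drug that doesn't work.

Please make one change first. Ampicillin-treated resistant E. coli can go completely negative when enhancer is present, possibly because mild wall injury and enhancer together admit dye. None of your controls receives antibiotic, so all would reassure you. Yet removing enhancer everywhere would make tetracycline-susceptible cells appear resistant.

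Since this knowledge comes from very few strains, establish it in your own hands. Expose a known resistant and a known susceptible strain to each drug, and compare no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Accept a condition only if the resistant strain stays near the live signal and the susceptible one turns negative. Then run those exposed strains beside every batch of isolates.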